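## What freezing does

Freezing and thawing ciprofloxacin liposomes with sucrose roughly halves the early release rate of their encapsulated drug. Adding polysorbate 20 or Brij 30 beforehand mainly adds a burst of free drug, which is easily mistaken for faster release. The burst generally grows with dose, reaching nearly half the drug at 0.4% polysorbate 20.

Sucrose does not make every surfactant safe to freeze. In bench experience, polysorbate 80, sorbitan monolaurate, sorbitan monooleate, and poloxamers L44 and L62 leave agglomerated lipid, for unknown reasons. Choose polysorbate 20 or Brij 30, which thaw clear.

Freeze-thaw crystallizes the drug inside the vesicles. This likely slows release by lowering the dissolved concentration, although slow crystal dissolution or membrane changes could contribute.

## Making a burst followed by slow release

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose at pH 6.0, about 4:1 sucrose to lipid by weight. At 2:1, samples cloud soon after thawing.
2. Add 0.05% polysorbate 20 to free about a tenth of the drug, or 0.1% for about a fifth. Mix and equilibrate for thirty minutes.
3. Freeze 1 mL aliquots in liquid nitrogen, keeping unfrozen and surfactant-free frozen controls.
4. Thaw at room temperature, vortex, and measure free drug, since most of it appears only after freeze-thaw. Use promptly, because drug crystals can form outside the vesicles within a day.

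Freezing at −50°C also works, but leakage is greater and more variable at 0.05% polysorbate 20. At that temperature, 0.2% polysorbate 20 frees about a third of the drug, and 0.05–0.3% Brij 30 frees roughly a twentieth to a fifth. More Brij 30 also speeds release, up to about two-thirds of the unfrozen rate.

To separate rate from burst, calculate 100 × (R30 − R0)/(100 − R0), where R0 and R30 are the percentages of free drug at zero and thirty minutes in 50% serum at 37°C.

## How far it holds

The slower release holds in vitro for 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes frozen once, with up to 0.2% polysorbate 20 or 0.3% Brij 30. Check before relying on it in animals. If you need the original, faster release rate, unfrozen liposomes remain the right choice.

Anyone changing the surfactant, lipid, or drug should test-freeze their candidate beside unfrozen and surfactant-free frozen controls. Inspect for deposits or clouding at thawing and thirty minutes later, then measure both burst and rate.

By default, use 4:1 sucrose and 0.05–0.1% polysorbate 20, freeze in liquid nitrogen, and report burst and rate separately.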